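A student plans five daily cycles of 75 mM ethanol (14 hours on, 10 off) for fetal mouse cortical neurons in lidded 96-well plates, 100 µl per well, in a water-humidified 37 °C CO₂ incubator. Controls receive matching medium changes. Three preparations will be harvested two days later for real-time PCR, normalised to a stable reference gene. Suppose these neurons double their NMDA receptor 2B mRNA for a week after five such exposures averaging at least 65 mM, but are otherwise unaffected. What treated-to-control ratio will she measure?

Let's ask what dosing once and closing the lid assumes. It works for nonvolatile drugs, which stay in the well. Ethanol is volatile, and we have only 100 µl, about 3 mm deep, under a lid designed to let gas through. The water pan limits water loss but supplies no ethanol vapour, so ethanol keeps escaping into the incubator and dissolving in the pan.

How much loss can we tolerate? To average 65 mM from a 75 mM start, we must still have about 56 mM after 14 hours, which requires a half-life of roughly 33 hours or longer. For small, unsealed wells at 37 °C, several hours to half a day is a more plausible rough estimate. A six-hour half-life gives us an average near 37 mM, and even twelve hours gives only about 51 mM. Each fresh dose repeats the decline, so five cycles do not make up the shortfall.

Vapour can also enter neighbouring control wells, although that matters little here because neither group should reach the required exposure. Harvesting two days later would be fine for a response lasting a week, but we would never have triggered it.

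We should therefore expect a treated-to-control ratio of about 1, rather than 2. To obtain the doubling, she should keep treated plates in a closed, humidified, CO₂-equilibrated chamber with a large reservoir of about 75 mM ethanol, and keep controls in a matching water-only chamber. Assaying medium at the start and end of an exposure, including edge wells, will confirm that the average stays above 65 mM.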